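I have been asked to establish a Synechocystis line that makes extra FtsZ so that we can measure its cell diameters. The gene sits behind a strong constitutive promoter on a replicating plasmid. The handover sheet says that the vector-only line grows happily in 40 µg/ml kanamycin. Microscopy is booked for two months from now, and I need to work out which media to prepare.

That 40 only tells me what cells tolerate without the insert. Too much FtsZ disrupts division, and stronger selection may favor extra plasmid copies, so my line might last only at about a tenth of that dose. Merely halving it could leave me with nothing.

I'll start near one fifteenth, about 2.7 µg/ml, and include low-dose plates when selecting transformants. Then I'll set up 40, 20, 10, 5, 2.5 and 1.25 µg/ml, each with a plasmid-free partner to show whether it selects.

I mustn't pick the highest flask that turns green, since that could put me severalfold too high. Each culture gets several transfers, and each time I'll spin down a sample and look for blue pigment released by lysed cells. I want a dose that keeps growing, stays free of lysis and holds the plasmid. There I'll confirm excess FtsZ by immunoblot and grow my vector control.

I'm borrowing this reasoning from BolA in Fremyella, where the copy-number explanation is unproven. My flasks will have to supply the real threshold.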